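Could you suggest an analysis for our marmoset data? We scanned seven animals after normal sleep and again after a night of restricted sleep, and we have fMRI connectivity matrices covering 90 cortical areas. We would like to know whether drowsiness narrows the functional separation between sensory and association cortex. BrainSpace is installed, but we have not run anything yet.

Compare each scan's first diffusion gradient range, maximum minus minimum, and plan several settings now. On coarse atlases, the customary normalized angle kernel with sparsity 0.9 can overlook narrowing.

Make cosine with sparsity 0.9 primary. Add normalized angle with sparsity 0.9, 0.5 and 0.1, which retain 10%, 50% and 90% of connections. Leave alpha at 0.5, as it has little influence. Should any affinity graph split, lower sparsity for everyone.

Test rested against drowsy within each setting and publish every effect size. This advice rests on limited macaque evidence, so check that your variants agree in direction.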